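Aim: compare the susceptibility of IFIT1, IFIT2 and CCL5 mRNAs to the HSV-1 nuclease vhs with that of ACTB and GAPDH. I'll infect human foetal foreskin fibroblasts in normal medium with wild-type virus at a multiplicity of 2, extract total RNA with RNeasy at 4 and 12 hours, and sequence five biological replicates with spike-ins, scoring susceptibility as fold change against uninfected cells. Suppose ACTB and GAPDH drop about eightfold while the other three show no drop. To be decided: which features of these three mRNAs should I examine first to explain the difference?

Fold change against uninfected cells approximates decay only when a transcript is already present and its synthesis doesn't rise. ACTB and GAPDH fit reasonably well, although viral repression of host transcription also contributes to their fall. IFIT1, IFIT2 and CCL5 do not fit. They are barely expressed in resting fibroblasts and are induced through IRF3 when the cells sense HSV-1, and nothing in your medium blocks that transcription.

Roughly eightfold induction would hide the same degradation that ACTB suffers, and these genes can rise tens to hundreds of times from their low baseline. Wild-type virus dampens this response, but incompletely. Also, at a multiplicity of 2, about 14% of cells initially receive no infectious unit and can accumulate these transcripts with little or no vhs. Spike-ins correct normalisation but cannot separate synthesis from decay.

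I wouldn't examine any sequence features yet, because the likeliest explanation is that new transcription masks their loss. Measure decay first, using a 4-thiouridine pulse-chase or adding actinomycin D at about 4 hours and sampling over the next several hours. Compare wild-type with vhs-null virus at a multiplicity of 5 to 10, pre-inducing the transcripts with poly(I:C) if necessary and checking that infection remains comparable. Features become worth pursuing only if vhs accelerates their decay less than that of ACTB and GAPDH.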